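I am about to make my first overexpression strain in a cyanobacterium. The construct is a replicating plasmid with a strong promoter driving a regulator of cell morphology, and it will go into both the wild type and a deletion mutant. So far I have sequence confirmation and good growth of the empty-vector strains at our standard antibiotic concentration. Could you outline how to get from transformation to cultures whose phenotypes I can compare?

Plan for the possibility that your strain can live at only about a tenth of your standard concentration. Strong selection is thought to favor cells with more plasmid copies, which can raise a morphology regulator to lethal levels. Even a fivefold reduction may leave you with nothing.

Call the empty-vector dose C. Spread some of each transformation on low-dose plates as insurance, and begin liquid cultures near C/15. If C is 50 µg/ml kanamycin, that is a little over 3 µg/ml.

Next, test C, C/2, C/4, C/8, C/16 and C/32. Do this separately for your two hosts, since the mutant lacks the native protein and may withstand more. Put plasmid-free cells through the same series to learn where selection stops working.

Then take every culture through several subcultures before deciding anything. Patience matters most here, because cells can grow at first in about four times the concentration they can endure over successive passages. At each transfer, pellet a sample and hold the tube against white paper. If the liquid is blue or pink, phycobiliproteins have escaped and cells are lysing.

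Adopt a dose that supports growth passage after passage, without lysis and with the plasmid retained. It may turn out that untransformed cells survive it too. In that case, do your experiments on early passages and verify the plasmid regularly, rather than increasing the antibiotic to a level that causes lysis.

Finally, run an immunoblot against the empty-vector strain at the chosen dose, because a strain can carry the construct without making extra protein. Keep the control at that dose for all phenotype comparisons.

This advice rests largely on one protein in one species. The copy-number explanation has not been tested there, and plate doses remain unsettled, so expect your series to give its own threshold. If your protein proves harmless, you may need no reduction.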